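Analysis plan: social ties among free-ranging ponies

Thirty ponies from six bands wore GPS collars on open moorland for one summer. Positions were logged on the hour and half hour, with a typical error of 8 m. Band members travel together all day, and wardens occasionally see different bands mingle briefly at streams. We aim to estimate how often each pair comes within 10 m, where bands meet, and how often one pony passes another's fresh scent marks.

A network taken straight from smoothed tracks could understate the ties within bands even as it reveals new ties between them. Each track is fitted alone and can miss its fixes by metres, enough to separate companions at a 10 m threshold. These offsets persist, so accepting any close minute may not restore a contact. Band-mates have many contacts to lose, and losses can outweigh gains.

1. We will fit a continuous-time movement model to each pony, predict on a common one-minute grid, and compare displacements from the fixes with 10 m.

2. We will weight position pairs by w = f(distance) × g(lag), with f equal to one within 10 m and zero beyond. Direct contact will use zero lag only. Scent contact will use g = exp(−lag/T), where T is mean scent persistence, keeping the two directions separate.

3. We will collapse predictions to half-hour windows, counting a direct contact once if any minute qualifies, and calculate daily rates from both predictions and raw fixes.

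4. As the decisive check, we will compare those rates for every pair. We will tally pairs gained, lost, increased and decreased, within and between bands separately, and inspect predicted separations wherever the fixes show contact.

5. We will use predictions to identify and locate rare meetings. Wherever band-mates lose contacts, raw rates will appear alongside. We may also try a joint movement model, although that remedy is untested here.

6. We will repeat at 5 and 15 m and with alternative fits. We will also thin simulated tracks, including ponies travelling together, to half-hourly fixes and count missed and false contacts.

Separate smoothing is the likely cause of such losses, but this has not been isolated, and neither rate is ground truth. Predictions across gaps longer than about 30 minutes deserve extra caution, although that limit varies by species.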